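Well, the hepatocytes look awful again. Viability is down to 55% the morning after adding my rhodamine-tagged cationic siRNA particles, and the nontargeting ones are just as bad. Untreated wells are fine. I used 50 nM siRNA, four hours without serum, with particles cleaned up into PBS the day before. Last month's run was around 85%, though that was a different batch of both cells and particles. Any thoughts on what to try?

This looks like cationic carrier toxicity, given that the nontargeting particles are equally harmful. My first suspect is more free polymer or lipid, or more carrier per siRNA, in the new batch.

- Check how much carrier you actually added. If you dose by siRNA, poor loading means extra carrier, and desalting won't reliably remove free polymer. If the rhodamine is on the carrier, compare fluorescence per siRNA between batches. Remove any excess by ultrafiltration with a cutoff that passes it, or lower the charge ratio.
- Overnight storage in PBS may produce aggregates that settle onto cells. Look for bright rhodamine clumps or growth by DLS, and use particles the same day. Column desalting into PBS may itself aggregate polycation complexes, so check fresh ones too. If they contain clumps but are mostly well below 200 nm, try a 0.22 µm PVDF filter and remeasure siRNA before dosing.
- These hepatocytes may be more fragile, especially without serum. Aim for over 85% viability at plating, and include a serum-free mock if your untreated wells stayed in complete medium.

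Next time, compare fresh and day-old particles at 10, 25 and 50 nM, with and without serum, and measure knockdown alongside viability. Rescue with fresh particles points to storage, while similar dose-dependent killing points to carrier load. Use an ATP readout, since rhodamine can interfere with red dead-cell stains.

If you can only try one condition, use fresh particles at 10 nM for two hours. If knockdown always comes with toxicity, switch to RNAiMAX or, for primary hepatocytes, GalNAc-siRNA.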